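Can preparing a specimen for imaging change what it does? When arabinose is used to switch on a fluorescent label in Pseudomonas, the bacteria can, for unknown reasons, secrete less and spread less through host cytoplasm. Secretion-deficient mutants stay in vacuoles anyway, so identical labelling understates the difference.

Similarly, zebrafish embryos held still with tricaine during mild warming fail to turn on an hspb11 heat shock reporter, probably because it responds to muscle activity. In both cases, an aid to observation alters the behaviour under study.

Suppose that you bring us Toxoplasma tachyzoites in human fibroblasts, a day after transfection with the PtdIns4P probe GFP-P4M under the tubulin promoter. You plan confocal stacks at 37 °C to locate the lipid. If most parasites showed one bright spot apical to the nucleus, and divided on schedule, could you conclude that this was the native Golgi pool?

Every parasite you score would contain an abundant, tight-binding label attached to working machinery. Such a label can change that machinery while leaving the cell apparently healthy. P4M corresponds to the arabinose or tricaine, and secretory traffic to the altered behaviour, although the mechanisms differ. Trusting the spot would exaggerate an apical pool and understate the real Golgi one.

We would not accept the conclusion. In Toxoplasma, strongly expressed P4M often creates that spot, probably by sequestering PtdIns4P. It is a cluster of undersized vesicles holding dense granule cargo, and parasites grow normally with it. Please start with the weaker binder GOLPH3, and co-stain for the cargo GRA3 and the trans-Golgi marker TgSORTLR. Group cells by total fluorescence, and map the lipid only in the range where granule staining matches probe-free parasites.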